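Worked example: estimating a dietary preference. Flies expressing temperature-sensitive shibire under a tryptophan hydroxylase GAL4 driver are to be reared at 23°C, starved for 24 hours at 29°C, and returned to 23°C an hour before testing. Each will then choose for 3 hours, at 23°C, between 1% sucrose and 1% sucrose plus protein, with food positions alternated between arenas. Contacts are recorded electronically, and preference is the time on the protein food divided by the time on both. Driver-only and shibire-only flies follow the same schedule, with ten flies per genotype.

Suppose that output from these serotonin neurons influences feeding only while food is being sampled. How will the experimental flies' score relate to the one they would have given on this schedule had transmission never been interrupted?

Temperature-sensitive shibire blocks synaptic vesicle recycling at about 29°C and above, and the block reverses on cooling. On this schedule, transmission is interrupted during starvation, when no food is present, and permitted during the choice. By the stated assumption, only the second period matters.

If the score were nevertheless misleading while both parental controls looked normal, the hidden step would be recovery, since neither control has a block to recover from. Transmission generally returns within minutes of cooling as endocytosis refills the vesicle pool. A 24-hour block might slow this, but a fly reaches ambient temperature very quickly, 29°C is a mild restrictive temperature, and a full hour is allowed. To alter the score appreciably, the deficit would have to outlast that hour and persist through a substantial part of the feeding. That is unlikely.

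A second possibility is that silencing lowers total feeding, leaving a ratio based on few contacts that resembles a loss of protein preference. This requires either continued silencing during the test or a lasting effect of output lost during starvation. Recovery makes the first improbable, and the premise excludes the second. Moreover, a proportional fall in time on both foods would leave the ratio unchanged, and the recorded contact totals would reveal any large fall.

The experimental flies should therefore give essentially the same score as if transmission had never been interrupted, including any increase in protein preference caused by starvation. This would not show that the neurons are dispensable, because they are working when needed. Testing their role during sampling requires the restrictive temperature during the choice itself.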